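To a parasitologist, strong immune stimulation seems the natural way to get a clear result. However, it can hide a kinase's ability to keep defence proteins off parasite vacuoles, possibly by supplying overwhelming amounts of them. A vacuole also counts as positive after losing much of its coat.

In yeast, an easily spliced reporter lets both normal and splicing-defective strains grow, since little product is required. A very difficult one leaves both nearly blank on blots. Intermediate difficulty shows the protein difference best. In both fields, extreme conditions make unequal samples look equal.

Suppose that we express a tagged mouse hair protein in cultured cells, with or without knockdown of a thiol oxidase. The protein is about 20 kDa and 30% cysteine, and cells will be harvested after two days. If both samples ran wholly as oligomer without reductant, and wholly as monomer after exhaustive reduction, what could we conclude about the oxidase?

Only the two extremes would have been sampled, so match the parts before answering.

| Case | Easily met criterion | Hidden quantity |
|---|---|---|
| Vacuole | Scoring positive | Amount of coat |
| Yeast | Growing | Amount of product |
| Hair protein | Remaining oligomeric | Probably disulfides per subunit |

The knockdown might remove many bonds without releasing a subunit, making the oxidase look irrelevant. The analogy justifies suspecting this, though it cannot establish it.

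The question would remain open, because very cysteine-rich proteins may differ visibly only when partly reduced. Lyse with N-ethylmaleimide, and explore 0, 1, 4, 10 and 30% β-mercaptoethanol at equal protein concentrations, heating at 98°C for ten minutes. The useful middle may lie at 4%, despite its reputation as fully reducing. Load the samples in pairs, choose a dose where the control contains both forms, and repeat with independent cultures. Lighter crosslinking should appear as a smaller oligomer fraction.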